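Dynamic nuclear polarization is meant to strengthen faint magnetic resonance signals, using a dissolved radical. My reading says that fungal walls may gain nothing from soaking in it, and must be ground in the solution. Their dense, partly water-repelling polymers probably keep it at a distance. Sharing a container evidently doesn't guarantee contact.

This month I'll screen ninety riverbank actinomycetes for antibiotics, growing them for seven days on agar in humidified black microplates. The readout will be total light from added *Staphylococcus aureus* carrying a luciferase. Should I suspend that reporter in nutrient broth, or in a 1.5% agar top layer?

One choice embeds the target in a matrix, and an agent that can't work through a matrix seems inert. My antibiotics would face the top layer much as the radical faces the fungal wall. Hydrophobic ones probably don't spread to the perimeter, where a halo of living reporter can make a strong producer score as negative.

The spectroscopist has to grind, but I can just choose broth. I'll dilute a 5 × 10^7 CFU/mL suspension a hundredfold and pipette 100 µL onto each culture. Readings will be at 24 hours and, for slow producers, at 48. As nonproducers may compete with the reporter and lower its output, I'll accept only wells at instrument background, taking the blank mean plus four standard deviations as the ceiling.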